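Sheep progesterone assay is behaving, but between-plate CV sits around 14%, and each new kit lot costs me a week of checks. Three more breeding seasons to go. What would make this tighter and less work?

I would buy one reserved lot per season and run the same pooled sheep controls on every plate. A CV of 14% is within the usual 15% limit, so you are refining a working assay. Ask the supplier for the longest expiry available, or, if results can wait, freeze samples and assay each season in one block.

Make low, medium and high pools now, with one near your decision threshold, often about 1 ng/mL for luteal activity. Store enough single-use aliquots at minus 80 °C for all three seasons, plus spares. Run them in duplicate and chart the results. If only the low pool is noisy, you are probably near the assay's limit. If all three move together, look at standard preparation, timing and temperature. Fully warmed reagents, a fixed incubation temperature and a consistent loading time usually help most.

For unavoidable lot changes, run the pools and about 20 stored samples spanning the range on both lots in one day. Set acceptance limits beforehand, such as a mean bias within 10% and no trend with concentration, and save the full week of checks for a lot that fails.

Keep each ewe's seasonal series on one plate where possible, with treatments balanced across plates, so that the remaining variation barely touches your comparisons.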